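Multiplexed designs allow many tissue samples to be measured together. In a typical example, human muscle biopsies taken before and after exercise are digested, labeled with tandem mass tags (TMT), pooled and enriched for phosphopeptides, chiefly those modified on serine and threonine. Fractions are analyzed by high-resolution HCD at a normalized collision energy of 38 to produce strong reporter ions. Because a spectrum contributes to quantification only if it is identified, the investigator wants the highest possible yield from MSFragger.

Represent phosphate exclusively by labile mass offsets. The energy that releases the reporters also dislodges most phosphates, so a variable modification predicts many fragments that are weak or missing. Even multiply phosphorylated peptides can be recognized from their total added mass.

After removing variable phosphate, activate labile mode and specify offsets of 0, 79.96633, 159.93266 and 239.89899 for S, T and Y. Retain the usual TMT settings. Apply delta mass localization with a −18.01056 fragment remainder, keep neutral loss removal active, and specify neither diagnostic nor peptide remainder ions. Report the shifts as variable modifications and filter Percolator results to 1% FDR. Sites are then assigned by PTMProphet in lability mode, without the phosphoric acid neutral loss, which invites confusion with water loss.

With TMT, expect nearly a third more matched spectra than conventional searching provides, and a few percent more than a hybrid of offsets and variable phosphate. Distinct phosphopeptides increase less, by perhaps a tenth over conventional searching. These margins rest on limited evidence, so confirm them on representative fractions, counting confidently localized sites as well.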